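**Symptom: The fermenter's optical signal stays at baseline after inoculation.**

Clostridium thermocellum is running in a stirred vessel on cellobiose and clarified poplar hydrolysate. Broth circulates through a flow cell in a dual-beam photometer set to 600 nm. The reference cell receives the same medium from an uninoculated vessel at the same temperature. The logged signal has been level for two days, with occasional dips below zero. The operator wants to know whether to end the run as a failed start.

Operators normally trust the reference channel to cancel color, but it misses changes caused by cells. Even wild-type C. thermocellum can fade poplar hydrolysate, potentially masking modest growth or pushing the signal negative.

**Action:** Before ending the run, draw replicate samples at successive times. Read each against water, centrifuge it, and immediately read the clear liquid using the same cuvette and dilution. Subtract the second value from the first. If that difference climbs beyond sampling noise, cells are growing. This effect is only sparsely documented, so verify the outcome with cell counts.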